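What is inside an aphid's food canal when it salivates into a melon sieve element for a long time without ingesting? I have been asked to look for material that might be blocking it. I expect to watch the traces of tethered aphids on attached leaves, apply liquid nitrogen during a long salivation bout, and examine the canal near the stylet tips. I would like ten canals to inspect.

The embedded stylets are my sample, and the obvious move of pouring onto the aphid risks throwing them away. From what is reported on melon, more stay in place if the nitrogen hits the opposite surface, although only around one try in two or three delivers. Losing the body alone is no reason to discard a leaf, since I need just the tips. I will turn each leaf aphid-side down, pour on the side facing up, and plan on 20 to 30 freezes, with more to cover what I spoil while dissecting.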